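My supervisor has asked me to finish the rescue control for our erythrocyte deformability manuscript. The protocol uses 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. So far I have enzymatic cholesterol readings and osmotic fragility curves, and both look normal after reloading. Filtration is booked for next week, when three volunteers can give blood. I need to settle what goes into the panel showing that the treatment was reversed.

Above all, I must count cholesterol domains at the rim of living cells. These can stay absent, with filtration still impaired, after both cholesterol content and osmotic resistance have recovered. My two existing readouts would pass such cells.

I'll split each volunteer's blood into untreated, depleted and reloaded portions on the day, because refrigerated storage removes domains. There is no validated pass mark, so I'll fix tolerances from untreated replicates first. Extracts of washed cells will confirm that cholesterol fell and returned without overshooting.

For staining I want mCherry-D4, a non-lytic cholesterol probe, as filipin distorts cells at useful doses. I'll prepare it in medium with 1 mg/mL albumin and spin out aggregates at 20,000 g for 10 minutes. Suspended cells get 0.55 µM for 25 minutes at 20 °C and a gentle wash. Then come four minutes on poly-L-lysine coverslips, a medium change, four minutes of spreading and immediate confocal imaging. Timing and temperature must match throughout, since both alter domains.

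A second attached aliquot gets 0.75 µM BODIPY-sphingomyelin for 15 minutes to mark the central domains, which can return even when the rim stays empty.

For each visible face, I'll tally rim and centre separately and calculate rim fraction as rim count over total count. Intensity won't do, because D4 also binds membranes without domains. I'll confirm positions on unspread cells in uncoated chambers.

The panel can say "reversed" only if content, counts and rim fraction all recover. Otherwise I'll state which did. Provided haemolysis, volume and shape are normal, partly recovered cells would help separate cholesterol amount from organization.

The evidence here is thin, covering one regimen at room temperature, so my own images must decide. I should also mention that domains are fewer at 37 °C, that the probe might affect their position, and that their causal role is unproven.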